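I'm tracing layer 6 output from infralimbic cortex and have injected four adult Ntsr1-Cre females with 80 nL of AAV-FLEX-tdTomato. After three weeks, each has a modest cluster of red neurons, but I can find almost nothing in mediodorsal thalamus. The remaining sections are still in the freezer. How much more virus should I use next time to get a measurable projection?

Before adding virus, immunostain tdTomato in those stored sections and image nucleus accumbens alongside thalamus. Your injections may have worked. Prefrontal results differ among labs: GN220 can label a few accumbens-projecting layer 5a neurons and no layer 6, whereas a line listed as GN209 labels mostly layer 6 corticothalamic neurons. Confirm yours, but check the tissue too, because the founder explanation is untested. Counterstain to see whether your cells occupy layer 5a, between the calbindin and Ctip2 bands, or FoxP2-rich layer 6. Count them as well, since sparse labeling alone can leave thalamus blank.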